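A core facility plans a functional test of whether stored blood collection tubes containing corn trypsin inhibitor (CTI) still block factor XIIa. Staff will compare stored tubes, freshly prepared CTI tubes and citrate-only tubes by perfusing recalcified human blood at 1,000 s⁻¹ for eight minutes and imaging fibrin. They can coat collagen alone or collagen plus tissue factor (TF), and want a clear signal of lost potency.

Use collagen/TF as a primary surface for this test, after a short local check.

**1. Why is collagen alone a poor choice?**

It barely clots, so active and spoiled tubes could look alike. Although TF might be expected to bypass factor XIIa, CTI removes more fibrin in absolute terms on collagen/TF under these conditions. That leaves more room to detect lost activity.

**2. What should staff check first, and why?**

Results are mixed across labs, so they should confirm the effect in their own chamber. They should coat paired 2 µL spots of 50 µg/mL collagen I, adding 500 pM TF downstream. Using about three donors, they should run duplicates of blood collected with and without fresh CTI at 40 µg/mL, and look for a larger reduction on TF beyond duplicate variation.

**3. How should the stored tubes be judged?**

Staff should compare absolute reductions from each donor's citrate-only baseline, since percentages near background mislead. Unless the check contradicts the effect, they should use collagen/TF and flag stored batches that consistently remove less fibrin than fresh tubes.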